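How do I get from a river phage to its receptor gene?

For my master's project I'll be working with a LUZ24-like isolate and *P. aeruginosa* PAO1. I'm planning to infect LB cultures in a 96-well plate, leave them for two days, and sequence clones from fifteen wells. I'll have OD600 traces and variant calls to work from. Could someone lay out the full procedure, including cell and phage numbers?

The numbers matter less than the medium. With some LUZ24-like phages, PAO1 keeps growing in LB even as the phage replicates, so resistant mutants aren't selected. Put the same pair in acetate minimal medium and the culture clears, after which mutants missing the receptor, a polysaccharide called Psl, grow up. That is established for just two closely related phages in one PAO1 background, and it hasn't come out alike in every lab, so test yours.

**Compare killing.** Use LB and MOPS minimal medium supplemented with 20 mM acetate, calcium chloride and ferrous chloride. In each, set up three infected and three phage-free wells at 10⁵ CFU/mL, using one phage per cell. Take hourly OD600 readings for 24 hours at 37°C. A medium passes if infected wells lyse or stay clear while the others grow. Later regrowth is fine.

This won't tell you why the media differ or what the survivors are. Growing cells display much less Psl in LB, which is a plausible cause. However, a *wzy* mutant lacking O-antigen is killed in LB without extra Psl, and shielding or growth rate could be the explanation instead.

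**Select.** Bring PAO1 to OD600 0.5 in the medium that passed. Put around 10⁵ cells and 10⁸ PFU into each 200 µL well, seal the plate, and shake it at 37°C for 36–48 hours.

**Purify.** Take one survivor per well through three rounds of streaking and check that it is resistant. Turbid plaques on the parent are normal. You can stay in the same medium, although that isn't proven better than changing.

**Identify.** Sequence the parent with your clones. Some resistant mutants keep the receptor, so show that adsorption falls and that complementation restores it.

If neither medium passes, explore other conditions. Sputum medium improves lysis, for example, though its worth for selection is unproven. If both pass, begin with LB. If only acetate passes, do your whole selection in acetate.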